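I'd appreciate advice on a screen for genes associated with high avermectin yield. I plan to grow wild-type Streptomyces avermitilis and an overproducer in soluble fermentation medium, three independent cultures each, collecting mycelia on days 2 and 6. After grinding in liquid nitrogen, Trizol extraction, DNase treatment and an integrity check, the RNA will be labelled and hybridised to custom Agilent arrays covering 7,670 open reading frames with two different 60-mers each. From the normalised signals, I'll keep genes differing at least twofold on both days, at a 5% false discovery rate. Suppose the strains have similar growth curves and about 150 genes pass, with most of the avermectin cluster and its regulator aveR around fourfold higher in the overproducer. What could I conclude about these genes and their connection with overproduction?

A comparison at fixed times can mislead if one strain enters secondary metabolism earlier, since many Streptomyces genes change sharply at that transition. Here the growth curves are similar, and genes must differ on both days 2 and 6. A small timing offset could affect the first sample, but is unlikely to sustain a fourfold difference across both.

Genomic differences could also affect the signals. An overproducer may carry point mutations that weaken probe binding, or deletions, particularly in the unstable chromosome arms. Scattered substitutions are unlikely to impair two separate 60-mers, and would not explain higher signals across the avermectin cluster. A deletion would appear as a block of adjacent genes near background, which is easily spotted by plotting hits along the chromosome and checked by genomic PCR. That would change the explanation for those genes without undermining the rest.

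The main limit is that the strains may differ by many mutations. A reproducible expression difference could contribute to high yield, follow from it, or be an incidental product of the strain's history. This restricts causal claims, but is no obstacle to a screen for associated genes.

The roughly 150 genes are therefore credible candidates whose transcript levels are associated with overproduction in this strain pair and medium. The coordinated rise in aveR and the biosynthetic genes is a good internal check, and because AveR activates the cluster, increased pathway transcription is a likely contributor to the higher yield. The data do not reveal why aveR is elevated, or imply a fourfold rise in product. The next step is to confirm selected hits by RT-qPCR, favouring regulators and precursor-supply genes, then delete or overexpress them and measure avermectin to establish which affect yield.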